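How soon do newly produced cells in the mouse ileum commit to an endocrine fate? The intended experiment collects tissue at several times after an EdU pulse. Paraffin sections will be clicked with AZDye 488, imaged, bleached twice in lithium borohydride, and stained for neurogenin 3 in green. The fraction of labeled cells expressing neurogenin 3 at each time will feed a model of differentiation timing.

Fault to prevent: This schedule can make commitment look too early and too common.

Cause: Two borohydride treatments leave the EdU signal from AZDye 488 bright in paraffin sections of mouse gut. That light adds to the neurogenin 3 stain in exactly the nuclei being followed. Both signals are nuclear, so location will not separate them. How many cells are miscalled depends on their relative brightness, the acquisition settings and the positivity threshold.

Check: Take a clicked section with a Cy3 antibody as a bleaching control. Record one field before and after bleaching, without new stain, at both the EdU and neurogenin 3 settings. Should Cy3 linger, redo the treatment with fresh borohydride. Labeled nuclei that still stand out at the neurogenin 3 settings show that green is occupied.

Remedy: Use a different color for everything stained after the click. If the antibody must be green, image it first, apply 1 mg/mL lithium borohydride for 15 minutes, see that it has cleared, and click afterward. For this time course, move neurogenin 3 to Cy3 at every time point and fit the model to those counts.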